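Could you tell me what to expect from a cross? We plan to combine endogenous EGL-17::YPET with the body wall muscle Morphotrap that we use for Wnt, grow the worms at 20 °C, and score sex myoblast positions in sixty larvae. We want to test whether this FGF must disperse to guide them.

Your plan borrows a capture tool from one target for another, on the strength of a compatible tag. Such transfers can fail, and an intervention that does nothing looks just like one that the animal tolerates.

Here, expect normally placed myoblasts, which could wrongly persuade you that dispersal is unnecessary. Although this Morphotrap holds Wnt, it captures no visible EGL-17::YPET, and nobody knows why.

Make the sink from the ligand's own receptor instead. Express a single copy of EGL-15(5A) in body wall muscle under Pmyo-3. Before scoring, confirm that ligand appears on muscles near the source only when the sink is present. Expect about half the myoblasts to be misplaced, mostly too far posteriorly, because depletion is partial. Measure that depletion directly, comparing ligand in correctly positioned myoblasts from sink and control larvae of the same stage.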